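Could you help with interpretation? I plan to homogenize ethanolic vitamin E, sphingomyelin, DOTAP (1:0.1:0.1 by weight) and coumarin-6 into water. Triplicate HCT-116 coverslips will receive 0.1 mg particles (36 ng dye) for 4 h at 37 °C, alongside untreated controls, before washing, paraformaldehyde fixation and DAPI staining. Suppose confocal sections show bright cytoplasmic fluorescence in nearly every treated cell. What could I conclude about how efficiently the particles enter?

Let's follow one coumarin-6 molecule. It starts dissolved in a vitamin E droplet, with no covalent bond holding it there. In the medium it meets any serum proteins present, and then DOTAP draws the droplet against a cell. The dye is small, neutral and lipophilic, so within minutes it can move into the plasma membrane and on to internal membranes and lipid droplets. We give it four hours, and washing won't remove what has already entered.

Could too little escape to matter? The oil will retain some, but coumarin-6 is very bright, and nanograms per millilitre can stain cells. Transfer of a modest fraction of our 36 ng could therefore produce the whole picture. Fixation doesn't immobilise the dye either, so it can keep moving before imaging. Our untreated cells only exclude autofluorescence, and confocal sections only place the dye inside.

So we can conclude that dye reached nearly every cell, but not how efficiently particles entered, even though some probably did. We would expect bright cells either way. Let's compare 36 ng of free dye and a 4 °C incubation, remembering that cold also slows transfer. To measure entry, we should use a non-exchanging, covalently labelled lipid, image live cells, and quench surface fluorescence before quantifying.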